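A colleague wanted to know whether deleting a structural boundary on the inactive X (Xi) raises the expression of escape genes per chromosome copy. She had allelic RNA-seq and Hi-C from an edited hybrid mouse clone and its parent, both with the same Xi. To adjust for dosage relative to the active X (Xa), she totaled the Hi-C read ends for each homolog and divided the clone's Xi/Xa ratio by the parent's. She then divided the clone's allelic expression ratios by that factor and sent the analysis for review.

Hi-C reads come from ligated contacts, so their number depends on more than DNA abundance. Contacts within chromosomes inflate the Xi count, and a structural edit can increase that inflation. Dividing by the parent may thus leave a spurious gain of around a tenth. Her adjustment would then erase a real expression increase of that size, or make unchanged genes look repressed.

She should rebuild the dosage factor from interchromosomal pairs only, separately for each line. After deduplication, she should require mapping quality of at least 30 at both ends, exclude Xi–Xa pairs, and genotype each end independently. The factor is the Xi/Xa count ratio divided by the corresponding parental-allele ratio pooled over autosomes, omitting any that are clearly unbalanced. If it lies within the scatter of similarly normalized autosomes, no dosage adjustment is warranted. Otherwise, she should divide that line's Xi/Xa expression ratios by it.

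This estimator has been checked in little material, so she should verify it with genomic DNA before claiming a small expression effect.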